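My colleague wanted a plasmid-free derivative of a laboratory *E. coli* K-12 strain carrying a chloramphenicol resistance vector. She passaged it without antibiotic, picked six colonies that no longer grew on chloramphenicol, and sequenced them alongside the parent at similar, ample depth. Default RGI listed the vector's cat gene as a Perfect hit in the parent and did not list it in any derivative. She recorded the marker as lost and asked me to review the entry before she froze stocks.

A missing row in RGI can mislead when an isolate carries a variant of the database gene. A few substitutions may pull its bitscore below the cutoff, leaving an intact gene in the Loose category, which default output omits. For unfamiliar isolates with unknown alleles, that is a reason to display Loose hits, judge their identity and coverage, and consult a second tool.

Here the allele is known, and the parent's hit was Perfect. Its protein matches the CARD reference exactly, and this very pipeline reports it. The six colonies descend directly from that parent, so any that kept the marker would carry the same sequence and produce the same hit. There is no divergent allele for the cutoff to hide. The comparable sequencing depth and the loss of growth on chloramphenicol both fit her reading.

I approved the entry without requesting another analysis. It states that cat was detected in the parent and not detected in the derivatives, and gives the RGI and CARD versions. She can freeze the stocks.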